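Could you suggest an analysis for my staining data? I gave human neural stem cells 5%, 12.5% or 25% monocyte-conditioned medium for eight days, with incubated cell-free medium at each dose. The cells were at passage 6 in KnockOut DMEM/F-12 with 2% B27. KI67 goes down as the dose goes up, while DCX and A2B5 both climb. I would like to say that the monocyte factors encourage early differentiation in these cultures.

Your reading is reasonable, and the ordinary dose analysis will do. These assays mislead when markers stay flat because Neurobasal/B27 has masked the response or long passaging has removed its glial part. You used passage 6 cells in KnockOut DMEM/F-12 with B27, and both markers responded, so you have no reason to repeat the work in another base.

For each marker, fit percent positive ~ conditioning × dose + (1 | experiment), adding donor if you used several. Report differences from the matched controls with confidence intervals, and describe them as early differentiation under these culture conditions.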